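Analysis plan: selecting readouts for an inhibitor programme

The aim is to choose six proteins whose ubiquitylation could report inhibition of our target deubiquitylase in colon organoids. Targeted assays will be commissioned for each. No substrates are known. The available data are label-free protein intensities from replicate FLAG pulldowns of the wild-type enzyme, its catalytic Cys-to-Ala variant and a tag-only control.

Readouts will be drawn from the union of two hit lists, wild type versus tag and variant versus tag, each at twofold enrichment and 5% false discovery rate. Reproducible binders of wild type alone will remain eligible. We will not require enrichment in the variant over wild type, because the variant can lose substrate binding, probably through free ubiquitin occupying its active site. That requirement could exclude the best readouts. Since this mechanism is only inferred, we will blot the eluates for variant-specific free ubiquitin. Deubiquitylation will be tested before any assay is commissioned.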